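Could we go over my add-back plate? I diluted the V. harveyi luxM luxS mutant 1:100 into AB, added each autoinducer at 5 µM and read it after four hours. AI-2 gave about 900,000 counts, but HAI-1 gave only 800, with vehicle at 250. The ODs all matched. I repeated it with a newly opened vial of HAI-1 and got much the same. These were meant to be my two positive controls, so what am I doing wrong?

Probably nothing. At four hours, HAI-1 alone can give about a thousandfold less light than AI-2, because the unoccupied AI-2 and CAI-1 receptors still repress light. It can still roughly double the response to low AI-2, and may work in later reads, possibly because the strain's own CAI-1 has accumulated. This varies between labs, so check it in yours.

On one plate, run HAI-1 at 0, 0.05, 0.5 and 5 µM, with and without about 0.1 µM AI-2, reading light and OD hourly for eight hours and again next morning. Include 10% cell-free supernatant from a luxS single mutant as natural HAI-1.

If HAI-1 works later or boosts low AI-2, use that condition as your control. If neither happens, check the strain and compound, though two vials failing makes degradation unlikely.

1. The strain may lack working LuxN. A luxN luxS reporter such as MM32 would look much like yours. Restreak from the original stock, test three colonies and check the genotype by PCR.
2. Both vials may share a mistake. Check that they contain 3-hydroxy-C4-HSL with the active D side chain, since C4-HSL and 3-oxo-C6-HSL are easily ordered instead. Dissolve it in dry DMSO and dilute just before use, avoiding alkaline buffers.

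If only the supernatant works, suspect your compound, although supernatant also supplies CAI-1. If nothing helps, get a verified strain and check your vial on an HAI-1 reporter such as BB886.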